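Supplemented medium is meant to keep a mutant alive after it loses a biosynthetic gene. I read that this fails for the wall precursor diaminopimelate in Vibrio natriegens: no mutants appear, possibly because the cells can't take it up. I would have blamed the gene editing.

I also read about mapping chromosome contacts in fixed tissue. The DNA-cutting enzyme performs badly in thick sections, perhaps held back by the crosslinked material. The mechanisms differ, but each time something supplied is assumed to have arrived.

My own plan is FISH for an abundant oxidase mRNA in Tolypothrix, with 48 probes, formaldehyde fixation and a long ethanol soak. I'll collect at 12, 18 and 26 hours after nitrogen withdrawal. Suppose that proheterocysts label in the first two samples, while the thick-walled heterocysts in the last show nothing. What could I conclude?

I would be assuming arrival too, just when the cell surface changes, and failed delivery looks exactly like a missing target. My probe is the supplement or enzyme, and the envelope is what it must cross. I might wrongly record either that expression ends or that mature cells are closed for good.

Neither would follow. Nothing in those two readings predicts recovery, but Anabaena heterocysts label until about 20 hours, lose signal at 24 and regain it at 48. Their envelopes probably become leaky. For Tolypothrix that is only a suspicion, so I'll add 36, 48 and 72 hours. I'll run a ribosomal RNA probe, which should go dark as well if access is the trouble, and measure the transcript independently. I'll stage late positives by pigment and envelope thickness, without presuming that they are new proheterocysts.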